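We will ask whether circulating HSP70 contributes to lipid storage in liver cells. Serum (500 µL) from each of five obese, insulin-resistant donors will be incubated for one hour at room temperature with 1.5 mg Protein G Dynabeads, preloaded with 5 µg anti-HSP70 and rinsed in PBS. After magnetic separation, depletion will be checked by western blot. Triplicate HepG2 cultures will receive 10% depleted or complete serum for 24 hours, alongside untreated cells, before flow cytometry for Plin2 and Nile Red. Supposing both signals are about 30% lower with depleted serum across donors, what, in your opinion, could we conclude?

If your conclusion proved wrong despite a convincing western, the place to look would be the bead incubation, since the blot shows that HSP70 left but not what left with it. Protein G binds human IgG, and beads can adsorb lipoproteins or albumin carrying fatty acids. However, 1.5 mg of these beads binds only roughly 10 to 15 µg of IgG, against about 5 mg in your serum aliquot. Nonspecific adsorption is likewise on the microgram scale, against tens of milligrams of protein and milligrams of lipid. Those losses are far too small to plausibly lower lipid storage by 30%.

Handling could also distinguish the two sera. Yet the PBS rinse removes most storage additives, a few residual microlitres dilute the serum by only about 1%, and an hour at room temperature should change its lipid supply little. These are unlikely explanations for an effect of this size.

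The more credible limitation is that HSP70 is a chaperone and can also be associated with vesicles, so the antibody may remove bound partners along with it. A scarce, potent partner could matter where bulk losses do not. Nothing here points to one, but depletion alone cannot separate HSP70 from its cargo.

With depletion confirmed, you could reasonably conclude that circulating HSP70, or material associated with it, contributes to the lipid storage these sera induce in HepG2 cells. The parallel falls in Nile Red and Plin2 support a real reduction in lipid droplets. Serum treated with isotype-loaded beads and add-back of low-endotoxin HSP70 would strengthen the attribution to HSP70 itself, and I would expect the mock-treated serum to behave much like complete serum. The finding would apply to this culture model and would not yet establish that the effect is specific to obesity or operates in patients' livers.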